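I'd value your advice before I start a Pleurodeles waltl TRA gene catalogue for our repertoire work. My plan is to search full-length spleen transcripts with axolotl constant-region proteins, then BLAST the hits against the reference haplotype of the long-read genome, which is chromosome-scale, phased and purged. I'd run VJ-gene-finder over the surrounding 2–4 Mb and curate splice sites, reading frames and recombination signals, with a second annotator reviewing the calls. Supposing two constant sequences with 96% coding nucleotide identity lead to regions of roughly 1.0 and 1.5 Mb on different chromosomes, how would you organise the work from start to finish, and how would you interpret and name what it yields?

The first thing I'd ask is whether assembly has turned two alleles into two loci. Residual haplotigs happen, but here one would have to survive phasing and purging and then be scaffolded onto the wrong chromosome. With 4% coding divergence in the constant gene, paralogy is much likelier. Normal single-haplotype read depth at both regions, reads spanning into distinct flanks, and both copies in the other haplotype would confirm it.

The protein search also retrieves more than working TRA genes, including TRD, retrocopies and isolated orphons. A retrocopy would lack introns and would not explain a megabase region of gene segments, but an inactive duplicate remains possible until you see rearranged transcripts. Transcript processing matters here, since loose clustering could merge the two constants and PCR can create chimeras. A 4% difference is ample for separating accurate individual reads.

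Finally, the search window and VJ-gene-finder's motifs act as filters. Salamander introns and intergenic distances are long, so distant or divergent V genes could be missed. That would alter the counts without changing the two-locus interpretation. Extend the windows until you reach unrelated flanking genes, and search the genome with any unassigned expressed V sequences.

I would therefore recover and classify the constant transcripts, map their exons, verify both regions, and compare their synteny with axolotl. Next, annotate V and J genes and any embedded TRD genes, curate them as functional, ORF or pseudogene, and obtain the second review. Then assign spleen reads by diagnostic constant positions, looking for productive junctions using each region's own V and J genes. Assuming both contain V, J and C genes, report two paralogous TRA loci, provisionally TRA1 and TRA2, with TRAC1, TRAC2 and locus-specific segment names, subject to IMGT/IUIS approval. Reserve allele suffixes for variants at one position, and call each locus functional only with rearrangement evidence.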